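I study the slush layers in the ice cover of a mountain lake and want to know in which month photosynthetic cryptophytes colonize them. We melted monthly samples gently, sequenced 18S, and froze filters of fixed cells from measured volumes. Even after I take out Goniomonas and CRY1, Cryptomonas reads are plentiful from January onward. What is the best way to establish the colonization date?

An 18S genus assignment does not show that a cell has a chloroplast. Abundant aplastidic cryptophytes apparently fall under photosynthetic names, so your January signal could be heterotrophic despite both removals.

Date colonization from plastid-bearing cells. Probe your filters for cryptophytes by CARD-FISH, counterstain with DAPI, and count labeled cells showing chloroplast autofluorescence. Confirm that known phototrophs still glow after identical handling. Plot plastidic cells per milliliter and find the first sustained rise.

The evidence is sparse and comes from open water, so tally nonpigmented cryptophytes too, to test it in slush.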